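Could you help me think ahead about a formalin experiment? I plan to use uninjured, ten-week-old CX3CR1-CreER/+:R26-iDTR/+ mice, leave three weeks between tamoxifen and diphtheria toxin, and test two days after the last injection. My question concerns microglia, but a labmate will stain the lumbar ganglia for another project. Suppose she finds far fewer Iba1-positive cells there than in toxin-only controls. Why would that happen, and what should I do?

Most people would first lengthen the wait after tamoxifen. That helps only if the cells are replaced during the extra time, as blood monocytes are, so I would not rely on it.

Toxin can deplete dorsal root ganglion macrophages along with microglia in these mice, even after three weeks. The receptor is induced in CX3CR1-positive cells generally, and long-lived recombined cells stay vulnerable. In young, uninjured animals of your line, ganglion counts are low on day 2 and near normal on day 3, while spinal microglia remain largely absent through day 4. What refills the ganglia is less certain. The cells could be inflammatory monocytes, so restored numbers need not mean restored function.

I would therefore move formalin to day 3. Whether that alters the behavioural result is not established, but the counts favour it.

Use four intraperitoneal injections of tamoxifen at 150 mg/kg, spaced by 48 hours, and keep your wait of at least three weeks. Try toxin twice at 50 µg/kg with the same spacing. Before committing the main cohort, take dorsal horn and lumbar ganglia for Iba1, and paw skin for F4/80, on days 2 and 3. Compare each with toxin-only controls. Should ganglia or skin still be depleted, look at later days for recovery while microglia remain low.

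Run the assay in that window with the same kind of controls, and stain all three tissues from those animals too. Do not take a normal first phase and smaller second phase as reassurance, because macrophage depletion with clodronate can produce that pattern. An intraperitoneal clodronate group is no automatic answer either, as it can spare ganglion macrophages.

If the window holds, ascribe any effect to microglia without distinguishing cord from brain. If it does not, describe the combined loss or bring in a more selective method.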